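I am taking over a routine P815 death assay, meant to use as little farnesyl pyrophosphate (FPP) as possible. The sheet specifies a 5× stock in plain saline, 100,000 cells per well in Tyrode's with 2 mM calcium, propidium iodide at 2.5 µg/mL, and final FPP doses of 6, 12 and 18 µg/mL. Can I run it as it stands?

The stock and the well contain different salts. Something that dissolves happily in its tube can still drop out on dilution, so protecting the stock settles only half the matter. My FPP would meet calcium as soon as it left the tip, and could precipitate. Probably in part for that reason, killing in Tyrode's takes around 30–60 µg/mL. I could waste the whole plate on ineffective doses.

Calcium is essential for this death, so I will postpone it until the cells have had their FPP. In saline, that format works from roughly 9–12 µg/mL. A few saline wells with calcium added first should show whether order itself is responsible. For the rest, I am rewriting the sheet: wash twice without calcium, resuspend in 0.9% NaCl with dye, add FPP, wait ten minutes, add CaCl₂ to 2 mM, and read immediately.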